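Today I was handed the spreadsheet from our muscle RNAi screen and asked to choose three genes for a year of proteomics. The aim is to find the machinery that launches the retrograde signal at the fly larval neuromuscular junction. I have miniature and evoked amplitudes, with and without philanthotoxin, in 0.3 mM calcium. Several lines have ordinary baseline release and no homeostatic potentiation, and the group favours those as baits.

These numbers come from partly blocking glutamate receptors and measuring whether the terminal releases more vesicles. The response must be both induced and expressed to register, and here both stages took place far below the assumed physiological calcium of 1.5 mM. A knockdown could launch the signal perfectly and still score zero. Acting in muscle and sparing baseline transmission do not rule that out, so choosing now could send us after the wrong stage for a year.

First, and most important, I need each candidate retested at 1.5 mM alongside controls, treated and untreated, with magnesium unchanged. I'll use two-electrode voltage clamp, since nonlinear summation of large potentials could mask a deficit.

Second, I'll divide mean evoked by mean miniature amplitude and compare this quantal content across treatments within each genotype and concentration. Halved miniatures call for doubled quantal content. I'll also revisit untreated release, which may prove reduced in high calcium.

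Third, wherever the outcomes disagree, I'll fill in 0.5, 0.7 and 1.0 mM. The transition may be sharp, and I need its position in our saline.

Fourth, I'll give toxin at 0.3 mM, move to 1.5 mM and record straight away, because fresh induction needs only seconds to minutes. Full compensation would argue that induction had already happened. I'll cross-check in a GluRIIA mutant background, where induction is chronic in the living larva. Compensation there only in high recording calcium would again implicate expression.

Lines that recover and pass the switch belong in a separate project on calcium-sensitive expression. Lines that fail throughout while controls compensate stay on my shortlist, although their failing stage remains unknown. Evidence for recovery is limited to one pathway and its mechanism is unexplained, so I must test every line. Any list I send today will say, "No potentiation at 0.3 mM; induction and the requirement at physiological calcium are untested."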